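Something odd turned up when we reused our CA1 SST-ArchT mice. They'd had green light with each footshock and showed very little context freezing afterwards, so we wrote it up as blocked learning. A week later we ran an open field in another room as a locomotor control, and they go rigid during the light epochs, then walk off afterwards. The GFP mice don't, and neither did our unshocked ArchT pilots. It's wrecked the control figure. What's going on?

My best bet is that they did learn, and the light is now retrieving the fear memory. Every shock arrived while SST cells were silenced, so the CA1 activity paired with shock was an altered pattern that the context alone wouldn't reproduce. Turning the light on recreates enough of that pattern, even in another room. That fits the need for both ArchT and shock: the GFP mice argue against the visible light simply being a cue, and the unshocked pilots argue against a direct motor effect.

The main alternative is seizure-related arrest, since you're disinhibiting CA1 and repeated exposure could sensitize it. Check whether the pilots had comparable expression, power and numbers of light sessions. On the videos, a tense crouch with prompt recovery favors freezing, whereas twitching, chewing or dazed recovery suggests seizures. Hippocampal LFP in a few mice is the proper check, and if you find discharges, reduce the power and duration. Less likely, the ArchT mice learned about the visible glow because the context competed poorly for the association.

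The quickest test uses the mice you have. In a neutral arena, compare real illumination with light blocked at the ferrule but equally visible. Freezing only when light enters the brain rules out the glow. Use a few brief, counterbalanced epochs, since each one is also an extinction trial.

Then run a fresh cohort with ArchT groups given light paired with shock, the same light and shocks explicitly unpaired, or light alone, plus paired GFP controls. This kind of retrieval may not hold in every preparation or context, so check both the training and a novel context in counterbalanced order, with two minutes off, three on and two off at the training light settings. Reversible light-evoked freezing confined to the paired ArchT group would be strong evidence of a stored fear association. It wouldn't show that they learned the context, since the manipulation itself could be the conditioned cue. Collect your locomotor control before conditioning this time.

I'd hold the blocked learning claim, because what you've shown is reduced context freezing with the light off. The unshocked pilots can supply the locomotor comparison for now, and this open field belongs in your manuscript as a result.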